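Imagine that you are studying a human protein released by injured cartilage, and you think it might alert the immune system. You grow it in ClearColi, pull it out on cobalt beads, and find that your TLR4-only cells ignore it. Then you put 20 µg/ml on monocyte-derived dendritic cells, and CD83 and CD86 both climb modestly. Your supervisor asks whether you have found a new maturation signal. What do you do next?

Put that protein through polymyxin B resin, even though the strain is sold as endotoxin-free. Your negative test covered one receptor. Dendritic cells have others, and leftover bacterial material, probably lipoprotein, can produce just this modest rise.

So bring the protein to 1 mg/ml in PBS at pH 7.4 and hold some back. For each milligram, add 200 µl of twice-washed resin, and rotate for 8 hours at room temperature. Take out the beads, filter, and measure what you recovered.

Now, which cells will you check it on? Choose THP-1 NF-κB reporters supplemented with CD14, TLR4 and MD2. The unsupplemented line can respond beautifully to synthetic lipopeptide and still nearly miss this material, probably for want of CD14. Compare equal protein doses before and after treatment, and look for 20 µg/ml to read like buffer.

This recipe rests on little evidence, and we cannot assume that it removes the dendritic cell artifact. Before you tell your supervisor yes, reproduce the maturation with protein made in mammalian cells.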